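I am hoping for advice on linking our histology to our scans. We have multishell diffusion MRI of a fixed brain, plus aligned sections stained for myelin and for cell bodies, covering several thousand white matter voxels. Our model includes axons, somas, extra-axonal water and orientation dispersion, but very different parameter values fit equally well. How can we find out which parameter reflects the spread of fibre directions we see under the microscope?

The decision that matters most is to estimate the effects of spread and stain density in the same regression. Where fibres spread, myelin is often sparser. Either change reduces anisotropy, and what distinguishes them is a small movement of the spherical mean that spread cannot cause. If the two are strongly anticorrelated, expect spread alone to be confidently labelled as axons giving way to extra-axonal water.

1. Calculate area fraction and structure tensor dispersion for both stains, and look at their correlations. Use the myelin stain for fibre spread, as cell-stain dispersion is no substitute.
2. Reduce every shell to its rotationally invariant l=0 and l=2 measures, Y.
3. Fit Y = Xβ, where X holds an intercept and all four centred metrics. The intercept is your baseline signal.
4. For each metric, form Δy = βδ, with δ its 0.1th to 99.9th percentile range. Bootstrap voxels to obtain the covariance C.
5. Draw about 20,000 parameter sets from priors suited to fixed tissue. Nudge each parameter, trading fractions in pairs so they sum to one. Learn the signal derivative's mean μ and covariance Σ as functions of baseline.
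6. Score candidates using Δy ~ N(aμ, a²Σ + C), integrating over change size a of either sign, and normalise.
7. Rerun with each metric by itself. A different winner indicates shared variance.
8. Plot predicted against measured changes and compute their chi-squared distance. True dispersion should leave all the means essentially still. A bad match can score nearly 100%, since probabilities must total one and noisy measures count for less. Call such a result unexplained.

Those last checks matter because the approach has had little testing in real tissue. It also considers only one parameter or fraction trade at a time, and cannot correct for things your stains miss, such as unmyelinated axons.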